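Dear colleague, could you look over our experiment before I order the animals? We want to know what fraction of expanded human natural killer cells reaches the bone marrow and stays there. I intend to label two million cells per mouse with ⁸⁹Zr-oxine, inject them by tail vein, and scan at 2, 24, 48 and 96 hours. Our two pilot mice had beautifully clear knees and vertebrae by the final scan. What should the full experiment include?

Build it around chelation, because those bright joints may largely be zirconium shed by dying cells. A free-isotope group would expose that problem but leave your measurement contaminated.

Inject deferoxamine into a leg muscle at 50 mg/kg half an hour before transfer. Repeat three times a day through hour 96, since leakage continues and metal already in bone is hard to retrieve. Leave one group unchelated for comparison. Most false signal should disappear, while living cells appear to keep their label. The supporting evidence is small, so verify that retention in vitro.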